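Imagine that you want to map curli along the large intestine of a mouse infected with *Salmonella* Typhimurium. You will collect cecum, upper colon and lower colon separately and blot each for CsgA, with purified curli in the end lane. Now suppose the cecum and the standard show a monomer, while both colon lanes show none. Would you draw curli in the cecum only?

That map could be wrong. Treat infected colon with formic acid just once, and anti-curli signal stays in the well, although purified fibers give perfectly good bands. Slice off the wells and you never see it.

So take each segment's washed, SDS-insoluble pellet, add 90% formic acid, freeze it and lyophilize it, for three rounds in all. Keep the wells on when you transfer, and run uncolonized tissue for comparison. Even a completely empty lane doesn't rule curli out. Shade the segments that give subunit bands, and mark the others "CsgA not detected."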